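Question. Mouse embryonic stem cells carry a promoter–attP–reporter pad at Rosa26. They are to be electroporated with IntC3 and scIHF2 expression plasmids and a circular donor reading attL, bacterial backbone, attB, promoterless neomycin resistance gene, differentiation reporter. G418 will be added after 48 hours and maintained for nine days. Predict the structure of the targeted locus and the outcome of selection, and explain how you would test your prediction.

Model answer. Selection here rewards one arrangement, although the donor contains two sites that could react. Whenever survival depends on a particular geometry, products of competing reactions vanish before anyone examines them, so efficient recombination can look like none.

Entry through attB puts the resistance gene beside the pad promoter. Entry through attL puts the backbone between them. Such cells would probably die, inviting the false conclusion that IntC3 works poorly in stem cells.

Theory cannot say which route wins. Limited evidence from human cells shows that IntC3 prefers attL to attP's natural partner, attB, and does not excise the backbone beforehand. The cause is unknown, so in mouse cells this is only a suspicion. The provisional prediction is few resistant colonies, with most initial insertions reading promoter, attP, backbone, attB, neomycin gene, differentiation reporter, attL, pad reporter.

To test it, add a marker with its own promoter and select on that. Amplify the promoter–backbone junction and the junction between the cargo's far end and the pad reporter. Screen the same colonies for whole-plasmid attB insertion and backbone-free insertion, then assign each subcloned positive to a route by sequencing both ends.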